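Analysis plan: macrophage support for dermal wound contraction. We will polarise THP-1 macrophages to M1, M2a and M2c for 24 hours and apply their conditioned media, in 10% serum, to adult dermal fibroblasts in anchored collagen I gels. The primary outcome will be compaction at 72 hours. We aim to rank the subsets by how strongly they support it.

Conventionally, medium is collected after washout, but in at least one monocytic line this loses the clear subset differences that earlier medium produces. We will therefore compare 0–24-hour medium, post-washout 24–48-hour medium and plain medium at matched serum. Because LPS plus IFN-γ itself alters compaction, we will also test each subset's polarising agents, incubated without cells for 24 hours. If late medium separates the subsets, it will supply our ranking. If only early medium does, beyond the agent controls, we will measure its secreted factors and test them as agent-free cocktails.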